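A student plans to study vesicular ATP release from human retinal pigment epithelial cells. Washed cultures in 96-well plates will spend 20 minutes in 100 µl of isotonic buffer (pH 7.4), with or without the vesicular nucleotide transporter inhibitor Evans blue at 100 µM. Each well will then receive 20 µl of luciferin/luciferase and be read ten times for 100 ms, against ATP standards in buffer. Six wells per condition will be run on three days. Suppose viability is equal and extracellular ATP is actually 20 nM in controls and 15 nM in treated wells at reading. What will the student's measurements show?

I picture an ATP molecule leaving a treated cell. For up to 20 minutes it drifts through deep blue buffer, where it may meet ectonucleotidases, which Evans blue can also inhibit. That could complicate the biology, but the stated 15 nM already includes any such effect. The true difference at reading is 25%.

Then the reagent arrives. Nothing has removed the dye, so the ATP meets luciferase in about 83 µM Evans blue. This large, sulfonated molecule binds many proteins and may inhibit the enzyme directly. Even if the reaction proceeds normally, the photon must escape. Firefly luciferase emits broadly around 560 nm, well within the dye's broad absorption band, which peaks near 610 nm.

Is that enough to matter? Losing just a quarter of the light would mimic the entire biological effect. With a liquid depth of roughly 3–4 mm and an extinction coefficient of several tens of thousands per molar per centimetre, I estimate an absorbance of about 1–2 through the well. Averaging over emission at different depths, only roughly 20–40% of the light escapes. The standards contain no dye, so this loss will be counted as missing ATP. Equal viability and ten consistent readings won't reveal it.

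I expect controls to read about 20 nM and treated wells roughly 3–6 nM from absorption alone, or closer to blank if the enzyme is also inhibited. The student will see an apparent reduction of roughly 70% or more and greatly overestimate the vesicular contribution. Treated wells need their own ATP standards and blanks containing the same final dye concentration, checked with a known ATP spike. Adding dye to control supernatant just before reading would demonstrate the artefact. If too little light remains, I'd use transporter knockdown or a colourless inhibitor such as clodronate, also checked against the standards.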